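Cas9 nickase is used in frog egg extract to cut one DNA strand, so that copying breaks the molecule and repair can be measured. Several target sites give more breaks than one, but can prevent repair from finishing, probably because the enzyme stays bound and gets in the way.

Now think of ultraviolet light, used to provoke mutations in environmental bacteria. A heavy dose can reveal less mutation than a light one, probably because it kills the cells you hoped to count. Both experimenters strengthen the trigger and lose what should follow it.

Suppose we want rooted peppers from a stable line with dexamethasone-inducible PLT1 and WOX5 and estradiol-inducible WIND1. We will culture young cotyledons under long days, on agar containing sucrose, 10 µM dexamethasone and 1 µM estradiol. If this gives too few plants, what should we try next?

Notice that our trigger reaches the entire explant and never lets up. When a beginning is forced, later stages can suffer, so adding more might deepen the failure. The inducers are our nicks or our lamp, and maturation is the step at risk. We might discard a perfectly capable line.

Look at the explants, then. In tomato, dexamethasone in the medium produces a mass of arrested globular structures, while local delivery gives fewer embryos that can become plants. Arrest in pepper is something to check, but beads are known to work there with WIND1 co-induced.

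So take both inducers out of the agar, and set an alginate bead loaded with 10 µM dexamethasone and 1 µM estradiol on each upper surface. Look for embryos in two to four weeks, grow cotyledonary ones without inducer, and compare rooted plants with the original treatment at eleven weeks.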